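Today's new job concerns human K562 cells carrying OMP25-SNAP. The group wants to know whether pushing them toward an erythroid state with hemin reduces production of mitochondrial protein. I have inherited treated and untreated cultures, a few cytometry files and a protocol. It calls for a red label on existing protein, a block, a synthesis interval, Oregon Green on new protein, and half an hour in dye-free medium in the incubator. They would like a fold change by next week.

Before calculating anything, I need to know whether the green signal survives that last half hour. In activated mouse CD8+ T cells, autophagy removes this label quickly enough that a warm washout makes rapid turnover resemble weak synthesis. That evidence covers one reporter in one cell type and gives me no half-life for K562. But if hemin changes mitophagy, treating both cultures identically would still bias my fold change. A time course comes first.

Once the red label, block and synthesis interval are done, I will add 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C, also staining untagged and freshly blocked cells. I will wash two or three times with cold buffer, five minutes per spin at 4°C, and take one sample directly to the cytometer on ice. This is the closest I can get to synthesis, since some turnover will already have happened.

The rest get 20 nM bafilomycin A or vehicle immediately and go back to 37°C, with readings at 30, 60 and 120 minutes. I will also try 1 µM CCCP for two hours as a loss control, checking that it works in this line.

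Within each culture I will gate by red intensity and division number. Subtracting the matching untagged median from each gate's median at each time gives S(t), and S(t)/S(0) gives retention.

Cold washing is a sensible precaution, but it might leave free dye. If my first sample barely exceeds the controls, I will increase washing or cut the dye. Any unavoidable warm step must be minimal and leave similar retention across groups.

If the specific signal holds steady everywhere, the inherited washout can stay. If it falls, I will calculate the fold change from S(0). Even partial protection by bafilomycin would point to lysosomal clearance, although I could not say whether the label was quenched or the protein destroyed.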